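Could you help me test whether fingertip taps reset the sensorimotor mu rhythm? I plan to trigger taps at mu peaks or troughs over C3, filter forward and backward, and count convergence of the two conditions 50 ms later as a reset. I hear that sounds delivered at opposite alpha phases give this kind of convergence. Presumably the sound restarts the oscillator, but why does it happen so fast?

With loud sounds, opposite alpha conditions nearly coincide by 60 ms under zero-phase filtering, yet stay nearly opposite under causal estimation, which uses only past samples. A reset that the causal estimate follows slowly is possible, but more probably the zero-phase filter carries evoked activity backward. Taps may behave differently, so run both estimates on identical trials, at onset and at 50 ms. Judge targeting at onset. If the methods split only afterward, neither establishes mu's true phase. In that case, keep the data, report each result by method, and withhold the reset claim.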